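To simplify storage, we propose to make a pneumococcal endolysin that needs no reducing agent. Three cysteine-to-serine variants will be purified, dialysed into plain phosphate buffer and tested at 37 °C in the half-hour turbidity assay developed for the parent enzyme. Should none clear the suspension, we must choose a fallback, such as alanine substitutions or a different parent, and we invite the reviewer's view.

Reviewer's comment: Both fallbacks accept a negative obtained from weakened candidates at a time chosen for an intact one. Impairment often postpones a response without removing it, and one early look cannot separate those outcomes. Some mutant mice with a weak progesterone response seem beyond rescue when given an implantation signal on the normal day, yet respond a day later, once the uterus has caught up.

Your half-hour is the equivalent of that normal day. It will tend to understate the variants, and you could spend months replacing proteins that already work.

Make the first fallback a longer run with the same proteins. These enzymes can give sigmoidal curves, and without reductant a serine variant may lag for over an hour, then lyse rapidly and finish with about the parent's kill. Record for at least three hours at matched concentrations, including enzyme-free cells, and extend any curve still falling. Count survivors against time-matched controls at one and three hours. Give lag and maximal rate separately, since a late endpoint alone would hide the delay, and use both to decide whether redesign is needed.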